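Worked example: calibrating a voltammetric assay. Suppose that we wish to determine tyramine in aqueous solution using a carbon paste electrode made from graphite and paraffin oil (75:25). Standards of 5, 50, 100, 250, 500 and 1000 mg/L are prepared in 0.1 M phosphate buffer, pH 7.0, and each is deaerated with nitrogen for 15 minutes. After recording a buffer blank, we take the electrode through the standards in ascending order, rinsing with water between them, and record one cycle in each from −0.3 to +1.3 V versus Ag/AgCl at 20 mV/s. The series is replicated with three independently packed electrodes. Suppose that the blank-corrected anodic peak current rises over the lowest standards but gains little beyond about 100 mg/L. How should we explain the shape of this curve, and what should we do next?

Tyramine is a phenol, and oxidising it gives phenoxy radicals that couple into a poorly conducting polymer on the electrode. A water rinse does not remove this film, so each scan leaves less active surface for the next.

Could enough form in six cycles to matter? Yes: 100 mg/L is about 0.7 mM, and each slow sweep spends roughly a minute at oxidising potentials, ample time to deposit many molecular layers. Because the standards run in ascending order, the strongest meet the most fouled surface. All three electrodes share that history, so their agreement would only reproduce the bias.

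The plateau therefore most likely reflects fouling, and cannot be taken as the assay's true upper limit. To confirm this, rerun the 50 mg/L standard after the series and look for a much smaller peak. Then recalibrate in random order, extruding and smoothing fresh paste before every scan. If curvature persists, as fouling within a single sweep could cause, use the lower linear range and dilute samples into it.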